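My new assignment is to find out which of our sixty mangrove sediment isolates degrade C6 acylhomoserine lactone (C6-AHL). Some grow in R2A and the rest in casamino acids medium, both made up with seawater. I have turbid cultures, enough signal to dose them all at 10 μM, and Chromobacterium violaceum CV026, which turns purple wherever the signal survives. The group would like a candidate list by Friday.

If I dose these cultures as they stand, I could get sixty false hits, since either seawater medium can extinguish the CV026 response with no cells present. The media are fine for growth, but I need them gone before adding signal. I will centrifuge 0.5 mL per isolate, take off all the liquid, and suspend each pellet in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL. These will shake overnight at 30°C beside a matching cell-free tube. Before trusting any colorless well, I need strong purple from that tube and a sample pH under 7.5.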